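Dear colleague,

Can a tissue contain an enzyme and show none of its product? Young brain organoids can. They have the enzyme that turns thyroid hormone T4 into T3, yet their medium may contain no detectable T3, possibly because they hold or degrade it. Breaking the tissue open reveals the activity. An assay sees only what clears all its hurdles.

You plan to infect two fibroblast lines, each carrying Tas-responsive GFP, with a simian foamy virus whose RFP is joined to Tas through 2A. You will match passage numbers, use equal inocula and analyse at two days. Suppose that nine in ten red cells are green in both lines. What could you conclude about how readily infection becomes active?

Just as the hormone must reach the medium, your virus must make Tas before either colour appears. You could conclude that cells making Tas usually trip the indicator. Infections that never make it are missing altogether, so you might wrongly declare both lines free of inhibition.

With constitutive RFP in HT1080 indicator cells, only around 10% of marked cells are green by then. I suspect a similar hidden majority in yours, though its size needs measuring.

You needn't break your cells open, but you do need a marker independent of Tas. Pilot a constitutive version at low multiplicity. At 1% red and 10% overlap, collect 400,000 cells for 400 double positives. Compare titers and shares between lines: promoter inhibition should mainly reduce the share with that marker, and the titer with your present one.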